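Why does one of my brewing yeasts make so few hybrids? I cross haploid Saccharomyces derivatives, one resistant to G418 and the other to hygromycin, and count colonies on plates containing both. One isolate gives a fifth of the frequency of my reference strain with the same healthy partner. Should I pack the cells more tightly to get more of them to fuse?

**Best answer:** Look before changing conditions, because a hybrid colony needs both fusion and subsequent growth. Even dikaryon-forming *Cryptococcus deneoformans*, where nuclei often merge early, yields three- to fourfold fewer colonies when just one parent lacks the nuclear fusion gene KAR5, though cells fuse normally. Your ratio may differ.

Label one partner's cytoplasm and score transfer in roughly 100 pairs per cross, before zygotes bud. Calculate F as isolate over reference fused fraction, and R likewise for colony frequency. Assuming equal pairing, R/F estimates relative outgrowth. If F is near one, isolate zygotes and see whether they grow.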